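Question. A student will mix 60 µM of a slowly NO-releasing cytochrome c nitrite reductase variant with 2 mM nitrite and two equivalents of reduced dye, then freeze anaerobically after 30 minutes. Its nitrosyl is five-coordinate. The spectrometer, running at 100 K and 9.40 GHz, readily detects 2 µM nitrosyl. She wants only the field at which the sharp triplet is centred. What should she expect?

Model answer. Overlap from the enzyme's other hemes is no concern, since at 100 K they relax too fast to contribute. The preparation does depend on a meagre stock of one reagent to sustain a complex that dissociates, and such complexes end up partly empty as the stock is consumed. Here NO loss and dye depletion may leave a third to a half of the possible signal, so a measurement needing full occupancy would call for excess NO donor.

She is asking only for a line position, however. Empty sites lower the amplitude without changing the g value of occupied ones, and 20–30 µM is well above her detection limit. With g = 2.01, the resonance condition B = hν/(gμB) gives about 334 mT. She should prepare the sample as described and look for the triplet there.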